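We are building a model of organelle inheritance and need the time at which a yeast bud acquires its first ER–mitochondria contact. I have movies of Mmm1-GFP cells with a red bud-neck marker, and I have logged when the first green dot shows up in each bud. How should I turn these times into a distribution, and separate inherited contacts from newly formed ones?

Repeat the movies with endogenous, C-terminally tagged Mdm12 or Mdm34 and a mitochondrial matrix marker before fitting anything. Roughly 25% of cells carrying Mmm1-GFP can have dots that are detached from mitochondria and lack other ERMES subunits. That hardly changes average counts, but your measurement rests on one dot per bud, so a single stray could give a falsely early time.

Take full-depth stacks at 0.2–0.3 µm intervals. Define acquisition as the first appearance in the bud of a focus that adjoins a mitochondrion in individual slices, lasts at least one minute and remains associated. Call it inherited if you can follow it through the neck, and apparently new if it emerges inside the bud. Measure times from bud emergence, treating buds still waiting at the end as censored.

Should you stay with Mmm1, verify every first dot this way, preferably against a second subunit, and give the percentages of dots excluded and cells affected. How often strays occur in buds is uncertain, so your old times cannot be fixed with a blanket correction.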